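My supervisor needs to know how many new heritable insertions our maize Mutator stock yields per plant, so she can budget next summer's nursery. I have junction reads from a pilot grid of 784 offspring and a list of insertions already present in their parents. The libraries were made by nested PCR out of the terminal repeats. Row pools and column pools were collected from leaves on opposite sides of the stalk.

The rate is new germinal insertions divided by 784, so the budget rests on what I count. Keeping only abundant sites with both junctions would understate it and make her plant too much. Amplification varies hugely between junctions, often hiding one end of a real insertion. Counting everything would overstate it by including somatic events.

I can rely on an insertion amplifying similarly in its two pools. I will shift reverse starts eight bases left, add the ends without requiring both, and scale each count by mean pool total divided by its pool's total. With a low floor taken from unrelated pools, I count nonparental sites present in exactly one row and one column. Single-axis sites stay out. Nonparental sites in several rows and columns need genotyping, and count only once as distinct alleles.

Before dividing, I will check that row and column counts correlate, and inspect calls where pools rich in single-axis sites intersect. The estimate stays provisional until progeny tests, including low-count and one-ended sites, show that the calls are transmitted.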